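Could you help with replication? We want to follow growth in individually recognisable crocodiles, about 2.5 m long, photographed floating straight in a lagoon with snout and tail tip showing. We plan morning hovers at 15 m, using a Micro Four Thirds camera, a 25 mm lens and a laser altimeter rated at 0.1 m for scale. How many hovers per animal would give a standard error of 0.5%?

The number depends on your height, because every length is multiplied by that one measured distance. When such a distance is short, a small absolute error in it becomes a large relative one, however sharp the picture.

The rating implies 0.7% per hover, so two hovers would seem enough. But tilt and faulty returns over water probably raise effective height error to 0.3–0.4 m. At 15 m that is about 2.3%, requiring over twenty hovers. With only two, you could miss real growth or see animals apparently shrink.

With your kind of equipment, stationary dolphins are measured about two to three times more precisely from 40–50 m than from 16 m, with similar mean accuracy. I suspect the same for crocodiles, though their narrow tail tips may be harder to mark from above.

Before fixing the schedule, float a target of known length, shaped like your animals, and photograph it in separate hovers at 15, 30 and 45 m. Calibrate the lens, correct for tilt if the laser is fixed to the airframe, and smooth spurious readings. If the spread is smallest at 45 m and real tail tips remain visible, work there. Then divide the percentage standard deviation from repeat hovers over live animals by 0.5 and square it. A spread of 1% would call for four hovers.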